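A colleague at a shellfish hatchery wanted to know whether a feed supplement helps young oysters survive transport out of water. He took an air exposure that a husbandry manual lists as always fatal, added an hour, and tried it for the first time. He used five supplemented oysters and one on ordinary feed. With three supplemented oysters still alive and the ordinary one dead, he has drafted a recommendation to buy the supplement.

These counts cannot tell whether the supplement helps. If it did nothing, the three deaths would fall at random among six oysters and include the control half the time, so the one-sided Fisher's exact p-value is 0.5.

The recommendation thus depends entirely on the manual. He should find out how many untreated oysters were tested near that exposure. If all n died, survival could still be as high as 1 − 0.05^(1/n) at one-sided 95% confidence, which is 95% for a single animal. If no number is given, the baseline is unverified, and an extra hour does not change that.

For the repeat, he should allow for perhaps half the ordinary oysters living. About 26 oysters randomized to each diet would give 80% power to detect a rise to 90%. If stock is short, six per diet is the floor, and it will reveal only a very large benefit. He should expose both groups together, judge the supplement against those controls, and score tissue injury in both by criteria fixed beforehand, since survivors can carry hidden damage.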